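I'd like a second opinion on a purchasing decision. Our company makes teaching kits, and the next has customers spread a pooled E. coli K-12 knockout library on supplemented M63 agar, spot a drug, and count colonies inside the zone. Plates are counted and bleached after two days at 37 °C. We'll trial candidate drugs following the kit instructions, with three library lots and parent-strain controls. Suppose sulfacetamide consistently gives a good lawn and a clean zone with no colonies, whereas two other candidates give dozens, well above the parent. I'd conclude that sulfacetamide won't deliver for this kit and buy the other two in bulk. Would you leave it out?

The purchase depends on whether sulfacetamide gives customers colonies to count under the kit's conditions, so I want to know whether the trial could miss something they would see.

My first thought is the medium. Sulfonamides block folate synthesis, and supplements such as methionine, purines, thymidine or para-aminobenzoate can change how strongly they inhibit growth. A different recipe might therefore reveal different mutants. But the trial uses the kit's own agar, and a good lawn with a clean zone shows that the cells grow and the drug works on it.

Next I wonder about weak resistance. Some knockouts could tolerate a little more sulfacetamide and emerge slowly, or grow only at the very edge of the zone. That would matter if I were claiming that no deletion confers resistance. Here the plates are bleached after two days, so a colony that would appear on day four is of no use, and a subtle shift at the margin makes a poor counting exercise.

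Could the relevant mutants simply be missing from the pool, or too rare in the inoculum? Three lots with the same result make a sampling accident unlikely, and anything absent from all three would probably be absent from the shipped kits too. The other two drugs also show that the library and plating method can deliver colonies. Since their counts are well above the parent's, ordinary spontaneous resistance is an unlikely explanation for most of them.

Each way I can imagine rescuing sulfacetamide involves changing the product, while the trial reproduces what customers will actually do. I am confident that the result you describe would support your decision. Yes, I would leave it out and buy the other two.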